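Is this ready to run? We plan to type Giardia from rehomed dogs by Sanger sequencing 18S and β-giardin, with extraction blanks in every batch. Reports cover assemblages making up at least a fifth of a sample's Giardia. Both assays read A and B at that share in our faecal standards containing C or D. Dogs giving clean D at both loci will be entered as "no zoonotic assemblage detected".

Best answer: Most people would ask about contaminated reagents, but your blanks monitor those.

I paused instead over your reliance on two agreeing tests, which means little if both can go wrong alike. In flies, RNA interference and somatic CRISPR can each sicken animals that do fine without the targeted gene, possibly because so many unrelated insults look the same.

For that trouble to arise, the tests need a common weakness. With Giardia, 18S and β-giardin assays often both miss assemblage B, probably because they preferentially amplify another member of a mixture. Matching sequences would then conceal a zoonotic co-infection.

Your standards settle this, however. Your own versions of both assays reveal A and B alongside the dog assemblages, in faecal material, at the lowest share that your reports cover. A successful test with such assays is exactly what "none detected" requires.

Run it as written. When both loci give clean D, make the entry you propose, with your stated reporting limit.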